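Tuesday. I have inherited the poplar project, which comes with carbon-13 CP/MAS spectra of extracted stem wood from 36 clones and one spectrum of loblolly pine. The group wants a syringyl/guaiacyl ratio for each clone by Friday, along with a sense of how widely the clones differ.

Subtracting the pine would give me roughly the right ranking, but about half the true ratios and too narrow a spread. Its own 153 ppm shoulder probably eats into the syringyl signal. So I'll fit peaks instead, with syringyl at 153 ppm and guaiacyl at 148.5 and 146.5. I'll settle positions, widths and shapes on one typical clone, then free only the amplitudes for all 36. Each ratio is the syringyl area over the summed guaiacyl areas. Since this hasn't worked equally well everywhere, I'll check my extremes against HSQC.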